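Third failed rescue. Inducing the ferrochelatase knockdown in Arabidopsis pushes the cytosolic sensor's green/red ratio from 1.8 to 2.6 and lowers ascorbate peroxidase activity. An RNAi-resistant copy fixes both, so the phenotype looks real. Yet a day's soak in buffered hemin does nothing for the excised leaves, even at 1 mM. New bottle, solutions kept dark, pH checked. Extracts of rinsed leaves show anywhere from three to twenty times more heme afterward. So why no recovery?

Most likely the hemin isn't reaching the cytosol. A plain soak can leave cytosolic heme unchanged even at millimolar doses. Hemin aggregates and sticks to cuticle, walls and cut edges through rinsing, which would explain the large, erratic increases in your extracts. In order, I'd consider:

- Delivery is poor. Dissolve hemin fresh in 0.1 M NaOH, dilute to 10, 30 and 100 µM in buffer near pH 7.5, and vacuum infiltrate. Read the ratio at 2, 6 and 24 hours, and peroxidase activity at 24. Infiltrated hemin may still stay outside cells, so require a ratio drop against matched vehicle.
- The leaves are too damaged. Ferrochelatase knockdown can accumulate phototoxic protoporphyrin, which the resistant gene prevents but hemin won't clear. Keep plants in dim light and supply hemin from the start of induction.
- The treatment masks recovery. Submersion causes hypoxia, and 1 mM hemin can cause oxidative damage, so float the leaves and include uninduced and buffer-only controls.

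Success with soaking varies between labs, so check yours on uninduced leaves alongside 1 mM 5-aminolevulinic acid (ALA), the heme precursor, for 24 hours in darkness. If only ALA lowers the ratio, suspect delivery. Don't use ALA as the rescue, since it enters upstream of your block and would add protoporphyrin.

Another quick test is to give protoplasts from induced leaves 5 to 25 µM hemin for a few hours. A ratio falling toward 1.8 with steady red fluorescence points to a tissue barrier. If nothing changes, try feeding seedlings through the roots during induction. Keep ascorbate in the extraction buffer, and add hemin to one untreated sample at grinding, since carryover could reconstitute peroxidase and fake a rescue.

If that fails too, stop. Your RNAi-resistant copy already establishes specificity.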